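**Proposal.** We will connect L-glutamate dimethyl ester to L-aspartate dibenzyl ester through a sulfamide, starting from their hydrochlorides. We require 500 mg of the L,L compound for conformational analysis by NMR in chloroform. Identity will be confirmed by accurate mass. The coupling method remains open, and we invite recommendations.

**Review.** The open step must join two delicate pieces without otherwise changing them, and reaction conditions often convert more than was intended. Even mild acidity during plant extraction turns a precursor into extra phenylalanine. Here the α-stereocentres are exposed, and diastereomers created in the flask could be misread as additional conformers.

Avoid the customary heating of a sulfamoyl oxazolidinone with excess base. On limited evidence, published conditions can scramble such esters, probably by α-deprotonation, giving two sets of signals. I recommend converting the glutamate salt to its sulfamoyl chloride with 3.3 equivalents of sulfuryl chloride in hot acetonitrile, base-free, over 24 hours. Couple in chilled dichloromethane, with triethylamine added last, then allow 30 minutes at room temperature. Establish the diastereomer ratio by HPLC before interpreting any spectrum.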